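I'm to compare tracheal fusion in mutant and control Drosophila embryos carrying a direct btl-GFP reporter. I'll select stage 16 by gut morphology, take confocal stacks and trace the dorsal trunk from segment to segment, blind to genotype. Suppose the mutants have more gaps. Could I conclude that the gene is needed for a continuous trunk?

Developmental delay is the obvious objection, but staging by the gut takes care of a general lag.

I am relying on one reporter, which misleads whenever other cells share it and glowing is enough to get counted. That is how neutrophils carrying a macrophage reporter inflate counts at zebrafish wounds. Sorting on btl has that problem, collecting amnioserosa, lateral ectoderm and endoderm, so that even a midline-corrected profile isn't tracheal.

My embryos stay intact, however. I identify the trunk as a tube with a known position and branches, and fluorescence in other tissues can't put a gap in it. This is the imaging job that btl suits. I'll score gaps per embryo as planned, and read a clear excess as evidence that trunk continuity needs the gene.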